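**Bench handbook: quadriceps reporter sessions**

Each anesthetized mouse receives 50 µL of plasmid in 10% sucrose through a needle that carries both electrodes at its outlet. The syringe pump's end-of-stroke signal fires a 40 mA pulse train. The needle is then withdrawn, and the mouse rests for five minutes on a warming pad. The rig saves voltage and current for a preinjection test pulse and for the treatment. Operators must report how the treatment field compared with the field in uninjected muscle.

At fixed current and electrode geometry, the field varies inversely with conductance at the moment of the pulse. Sucrose lowers muscle conductance only briefly, so a pause between injection and pulsing sacrifices the gain, all of it by about five minutes. On this rig, the pump fires the pulses as injection ends. The rest comes afterward and cannot affect the field, so follow the ordinary routine.

1. Take the baseline with the treatment electrodes and settings, because conductance readings depend on both.
2. Arm the stimulator with room for about twice the baseline voltage, because fresh sucrose makes the current harder to drive.
3. Run the pump while holding the needle still, so that the electrodes remain inside the bolus when the train fires.
4. Calculate G = I/V for both records, using delivered current because it can differ from the setting.
5. With equal currents, report G_baseline/G_pulse as the relative field. Label it approximate, since the electrode interfaces contribute to the readings.
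6. Allow the usual rest. No timing correction is needed, because pulsing is already complete.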